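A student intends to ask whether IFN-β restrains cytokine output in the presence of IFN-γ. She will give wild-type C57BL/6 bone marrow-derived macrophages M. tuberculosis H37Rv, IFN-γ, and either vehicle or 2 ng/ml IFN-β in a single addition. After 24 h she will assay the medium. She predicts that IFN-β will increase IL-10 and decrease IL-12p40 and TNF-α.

Question 1. Under what conditions does a prediction like hers fail in these cells?

It fails when this dose of IFN-β is given alone 8 to 12 h ahead of infection. IL-12p40 then increases, as does TNF-α to a lesser extent, even though IL-10 is also elevated. Such an experiment needs its own prediction and a simultaneous arm for comparison.

Question 2. Which fact determines whether that concern applies to her?

Everything goes in as a single addition, so the cells have no advance exposure to IFN-β. Given at infection, it suppresses IL-12p40 and TNF-α, mainly by way of IL-10. The expected directions hold with IFN-γ present.

Question 3. How should she proceed?

She should compare the IFN-β wells with infected wells receiving IFN-γ and vehicle, using identical medium handling and independent cell preparations. All three cytokines should be measured at 24 h. Her question calls for no staggered dosing, so she should keep her prediction and carry out the experiment as designed.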